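Dear colleague,

A glance at one-week mouse marrow cultures would persuade you that granulocyte-monocyte progenitors hardly make the immune cells called dendritic cells. But that harvest date suits a different progenitor. These peak after the second week, probably because they have several stages to pass through.

Likewise, methane-producing microbes can consume hexadecane made of heavy carbon many weeks later than the ordinary compound, for unknown reasons. Harvest on the familiar date and you may recover too little labelled DNA. Both times, another case's calendar disguises lateness as inability. Now to your plan.

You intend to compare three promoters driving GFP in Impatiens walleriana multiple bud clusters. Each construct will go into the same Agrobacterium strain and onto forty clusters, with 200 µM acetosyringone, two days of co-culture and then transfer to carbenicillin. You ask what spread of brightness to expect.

Your two days also come from other material, and will cut short anything slower. The clusters are your late progenitors, and the antibiotic transfer is your harvest. Expect essentially no fluorescence, which you might blame on three good promoters. The marrow and microbes can simply be left longer, but looking later won't give your clusters more time with active bacteria.

This tissue transforms well only after six or seven days of co-culture. The reason is unknown. Please give every construct six days, in the dark at 24°C, and keep the bacteria in check by leaving out the agar. Lay ten clusters per 100 mm dish on filter paper dampened with just 40 µL of inoculation medium. Roughly three clusters in ten should then express a working construct, giving you something to compare.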